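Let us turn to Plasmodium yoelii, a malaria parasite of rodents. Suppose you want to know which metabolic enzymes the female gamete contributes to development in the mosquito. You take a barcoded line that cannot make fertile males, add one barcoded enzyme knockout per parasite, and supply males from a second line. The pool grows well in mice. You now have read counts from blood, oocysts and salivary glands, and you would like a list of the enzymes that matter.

Your first graph should be about the mother line. Plot its barcode reads divided by the sum of its reads and all target reads, showing every replicate at every stage. Two barcodes went into each mutant, so inheritance predicts one half throughout. The blood points show you how much scatter to tolerate.

Why bother? We chose the sterility mutation for what it does to males, but the offspring inherit it too, and it may harm them. Growth in mice cannot reveal that.

In the related parasite P. berghei, expect Δmap2 crossed to Δnek4 to sit neatly at half in blood, then run lower and vary widely in oocysts and glands. There, Δhap2 is the better choice. The evidence is narrow and may not carry across species, so try Δhap2 first and pilot it through to glands.

If your points sink or spread, change the mother line and regard your enzyme list as provisional. Do leave background reads out when calculating target frequencies, but remember that no denominator can undo an interaction between two mutations.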